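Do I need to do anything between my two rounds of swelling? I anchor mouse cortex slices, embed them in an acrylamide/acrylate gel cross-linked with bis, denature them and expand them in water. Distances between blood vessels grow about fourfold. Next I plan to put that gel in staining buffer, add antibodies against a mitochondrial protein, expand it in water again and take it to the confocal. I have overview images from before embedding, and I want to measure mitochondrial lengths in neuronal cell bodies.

Go ahead with staining and re-expansion as you planned, with no extra treatment in between.

An intermediate treatment is worth considering when a new gel will be polymerized inside an existing, uncleaved one. Some bis molecules react at only one end, and their leftover vinyl groups can join the new polymer, tying the networks together. In that setting, you would first consume the groups with ammonium persulfate and TEMED in monomer-free water. Your two rounds of swelling, however, involve the same gel. Only buffer and antibodies enter it, so no second network forms for it to bond to.

The ordinary procedure applies:

1. Equilibrate the gel in staining buffer and block as usual. It will shrink considerably because salt screens the charges that drive swelling. This is reversible.
2. Incubate with a primary antibody that recognizes the denatured protein, allowing enough time for it to cross the gel's thickness.
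3. Wash thoroughly, add the secondary antibody and wash again.
4. Move the gel into a large volume of pure water. Keep changing the water until its width stops increasing.
5. Mount it on a poly-L-lysine-coated coverslip and keep it wet while you collect image stacks.
6. Register the final images to your original overviews, using the same vessels as landmarks. Calculate the expansion factor as final landmark distance divided by original landmark distance, and inspect the remaining mismatch for local distortion.
7. Trace the mitochondria in three dimensions and divide each length by that factor.

Take the most care over step 6, since any error in scale carries into every length. Use the factor measured in the final imaging state, because residual salt can leave the gel smaller than it was after its first swelling. If it does come up short, give it more changes of water.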